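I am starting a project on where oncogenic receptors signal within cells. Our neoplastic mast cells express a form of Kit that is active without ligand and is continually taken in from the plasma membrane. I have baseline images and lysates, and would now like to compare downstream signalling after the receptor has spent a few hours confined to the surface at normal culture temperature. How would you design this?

The standard move is to inhibit clathrin-mediated endocytosis, but here that can remove the very receptor you hope to retain. Active Kit is apparently rerouted through lipid rafts, becomes more heavily ubiquitinated, and is degraded in about three hours. You might credit location for an effect caused by quantity.

I would close both pathways from the outset, using Pitstop 2 (50 µM) with freshly dissolved filipin (1 µg/mL), protected from light. Incubate for three hours alongside vehicle and single-drug cultures, preparing enough of each for microscopy and blotting.

Before examining signalling, ask whether Kit is at the cell edge and whether it is still there in full. For the latter, normalise the mature band near 160 kDa to a cytosolic protein and compare it with vehicle. If the combination fails to protect it, consider drug binding by serum, and adjust filipin while watching for leaky membranes.

This has not behaved uniformly across laboratories, so let those checks decide whether it suits your cells. Afterwards, compare phosphorylated-to-total protein ratios across all four cultures.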